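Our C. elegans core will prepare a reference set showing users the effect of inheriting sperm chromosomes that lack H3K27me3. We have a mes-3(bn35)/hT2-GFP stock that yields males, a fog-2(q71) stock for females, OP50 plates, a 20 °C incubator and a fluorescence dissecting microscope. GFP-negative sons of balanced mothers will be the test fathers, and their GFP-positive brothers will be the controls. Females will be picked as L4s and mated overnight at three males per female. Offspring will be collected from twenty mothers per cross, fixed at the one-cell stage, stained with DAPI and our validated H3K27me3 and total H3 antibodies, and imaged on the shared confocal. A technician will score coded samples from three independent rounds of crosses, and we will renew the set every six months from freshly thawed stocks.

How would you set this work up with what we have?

My first question was whether sons of balanced mothers really make unmarked sperm, since they start life with maternal MES-3. That supply helps keep them fertile, but both the protein and the mark it maintains are diluted as two germ cell precursors divide to produce hundreds of descendants. I would expect H3K27me3 to be undetectable in their sperm, so I see no reason to breed another generation and risk sterility.

The comparison also needs normal sperm to deliver the mark, and the egg to leave the difference intact. Extensive replacement of histones by protamines would be a worry in mammals, but worm sperm retain marked nucleosomes. Your fog-2 oocytes do contain working PRC2, yet in early embryos it mainly maintains existing methylation, making recovery on paternal chromosomes unlikely by the one-cell stage.

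A failed stain could mimic the result, particularly with uneven eggshell permeabilization. Here, though, the maternal chromosomes provide a positive control within each embryo, and total H3 shows whether antibody reached the paternal chromatin. Self-progeny cannot confuse things because fog-2 females make no sperm, and picking L4s excludes earlier matings. The control brothers carry hT2 and will sire some aneuploid embryos, which would matter for viability comparisons but should not change whether their chromosomes carry the mark. Renewal from frozen stocks limits the risk of balancer breakdown.

I would set it up exactly as you describe. Users should see H3K27me3 in both pronuclei of control embryos and only in the maternal pronucleus of test embryos, with DAPI and total H3 visible throughout.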